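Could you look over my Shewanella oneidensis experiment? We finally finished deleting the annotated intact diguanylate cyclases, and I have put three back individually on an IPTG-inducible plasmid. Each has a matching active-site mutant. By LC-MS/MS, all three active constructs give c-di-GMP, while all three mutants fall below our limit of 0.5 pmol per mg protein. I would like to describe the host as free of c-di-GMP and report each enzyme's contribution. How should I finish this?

Measure the host carrying empty vector before making that claim. Dead cyclases can suppress a roughly wild-type pool to below detection, possibly by interfering with remaining enzymes or stimulating breakdown. Your three mutants could all be doing so, and tight replicates or good expression would not exclude it. This behavior is supported in one strain and reports differ between labs, so test it in yours.

1. Run the empty-vector host, empty-vector wild type and all six constructs together. Use the same IPTG, antibiotic and harvest phase.

2. Use the empty-vector host as the baseline. Each enzyme's net contribution is active minus empty vector, and each dead protein's effect is mutant minus empty vector. Active minus mutant tests the need for catalysis but may exaggerate the rise. Carry these controls into any phenotype assays.

3. Record nondetects as less than 0.5 pmol/mg. If the baseline is measurable, dividing it by 0.5 gives the minimum fold reduction caused by each undetectable mutant. If it is not, write that there was no detectable accumulation under these conditions and give the limit.

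4. If the host retains a pool, revisit the cyclase pseudogenes. Look for complete catalytic domains after the stop or frameshift and for nearby alternative starts, because restart or readthrough can produce active protein.

5. Clone each candidate through to where its intact ortholog ends, with tags at both ends to detect fragments. Compare its c-di-GMP with empty vector and a version lacking the catalytic domain.

6. Delete the positives from your host and compare each new strain with its immediate parent. Overexpression alone shows only that a gene can work.

7. Cross-check with a riboswitch reporter in several media and growth phases, since a strain that is negative in one may be positive in another.

Until then, report that the three enzymes produce c-di-GMP and that the host's baseline is undetermined.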